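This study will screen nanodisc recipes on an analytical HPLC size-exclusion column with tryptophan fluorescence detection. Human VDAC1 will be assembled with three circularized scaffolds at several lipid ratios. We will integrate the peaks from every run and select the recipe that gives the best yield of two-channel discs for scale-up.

Retention time will not determine peak identity. On Superdex 200, VDAC1 pairs in cMSP1D1 with DMPC/DMPG follow single channels and roughly overlap the mainly single-channel discs of the smaller cMSP1D1ΔH5. Because the order is unconfirmed for our column and recipes, we will collect peaks individually, deplete empty discs, and estimate occupancy as double the VDAC1:scaffold molar ratio on calibrated SDS gels. Each peak from the shortlisted recipes will then undergo cryo-EM counting. We will scale up the recipe yielding the most discs with two verified barrels.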